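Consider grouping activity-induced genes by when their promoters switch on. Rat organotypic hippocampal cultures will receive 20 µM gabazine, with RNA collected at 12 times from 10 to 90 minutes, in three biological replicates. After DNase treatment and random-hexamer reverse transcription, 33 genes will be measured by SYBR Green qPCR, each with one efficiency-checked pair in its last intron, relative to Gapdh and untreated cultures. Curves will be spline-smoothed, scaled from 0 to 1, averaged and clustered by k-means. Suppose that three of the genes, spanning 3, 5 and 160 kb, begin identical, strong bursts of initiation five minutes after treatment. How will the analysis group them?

I need to connect what the promoter does to what the primers see. Intronic RNA tracks nascent transcription, but a last-intron amplicon appears only once polymerase has reached it. At roughly 2 to 4 kb per minute, that takes a minute or two for the 3 and 5 kb genes, and about 40 to 80 minutes for the 160 kb gene, assuming its primers lie near the far end.

Would that delay matter? Samples average about seven minutes apart, so the short genes are indistinguishable, while the long gene shifts by many time points. Scaling from 0 to 1 removes amplitude differences but preserves the lag. I also wonder about noise, which scaling can inflate in flat curves, but strong bursts should stand well clear of it.

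So I expect the 3 and 5 kb genes to cluster together as early responders, rising by about 10 to 15 minutes. The 160 kb gene will fall into a late cluster, rising at roughly 45 to 85 minutes, despite identical initiation. To group by promoter timing, I would place intronic primers at a similar short distance from each start site, ideally within 1 to 2 kb.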